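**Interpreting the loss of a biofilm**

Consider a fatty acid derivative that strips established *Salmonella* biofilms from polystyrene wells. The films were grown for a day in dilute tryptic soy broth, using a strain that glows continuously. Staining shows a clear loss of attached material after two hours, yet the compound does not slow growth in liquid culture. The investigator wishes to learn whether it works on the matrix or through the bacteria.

Most people would first add 0.1% sodium azide and repeat the assay. That dose leaves biofilm cells active, so continued dispersal proves little. Silencing takes nearer 6% (w/v) for 2 hours. Because this estimate is narrowly based, titrate from 0.5% to 10%, reading luminescence every 15 minutes, and use the lowest dose that sustains background. Pretreat, then compare compound with vehicle, both in continued azide and after washout. Biomass should survive azide alone. Dispersal that returns only after washout implicates active cells. Such azide quantities are potentially lethal, so weigh them in a hood and exclude acids.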